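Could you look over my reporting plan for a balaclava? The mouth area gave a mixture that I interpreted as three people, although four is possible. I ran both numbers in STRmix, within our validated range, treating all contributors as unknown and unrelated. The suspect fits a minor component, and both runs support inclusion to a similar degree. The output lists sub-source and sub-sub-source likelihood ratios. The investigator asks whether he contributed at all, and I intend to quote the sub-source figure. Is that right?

Yes, quote the sub-source likelihood ratio (LR). The deciding fact is that you used STRmix, whose sub-source calculation already accounts for contributor order using whole-profile results.

Your question calls for a figure that lets the suspect be any of the N contributors while keeping him in the same position throughout the profile. That means multiplying the locus LRs for each position, adding those products and dividing by N.

The label can mislead in MaSTR. There, "sub-source" has been attached to the Simple LR, which does not track position across loci and can favour including non-contributors when one donor too many is assumed. MaSTR users need its Overall LR to get the proper average. Your figure does not come from that Simple calculation, so you have no reason to switch.

1. Review the usual run diagnostics.
2. Report the sub-source LR under your validated procedure, stating both propositions.
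3. Explain that you considered three and four contributors and that the conclusion held under both.
4. Send the file for normal technical review.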